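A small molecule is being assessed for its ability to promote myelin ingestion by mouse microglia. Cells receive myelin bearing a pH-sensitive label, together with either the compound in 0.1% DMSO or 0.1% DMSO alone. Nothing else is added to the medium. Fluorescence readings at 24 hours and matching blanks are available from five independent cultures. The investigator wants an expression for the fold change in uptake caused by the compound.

Write the blank-subtracted treated signal as kBt, where k is fluorescence yield, B is uptake in vehicle and t is the treatment effect. The reference gives kBc, where c is its own effect relative to vehicle. With equal yields, their ratio is t/c.

When the reference is an isotype IgM, c can fall below 1 and inflate that ratio. Here the reference is vehicle itself, so c = 1 and the ordinary treated/control ratio estimates t.

Calculate it per culture, then exponentiate the mean log ratio and its confidence limits. An interval above 1 supports increased uptake.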